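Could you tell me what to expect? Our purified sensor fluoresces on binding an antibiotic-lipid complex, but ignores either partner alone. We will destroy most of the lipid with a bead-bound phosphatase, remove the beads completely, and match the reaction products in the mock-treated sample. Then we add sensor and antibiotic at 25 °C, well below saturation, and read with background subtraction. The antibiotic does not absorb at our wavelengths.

Most people would ask whether the drug screens the fluorescence, but yours absorbs none of the relevant light. Your design also resembles a riskier one, in which cells overproduce an enzyme to consume a target. That can halve a reporter's output nonspecifically, even in healthy cells, for unknown reasons. Results are mixed between labs, so cell users must check for a half-maximal dose shift that is absent with drugs binding other targets.

That problem requires the enzyme treatment to change something besides the target. Your sensor meets no cell and no enzyme, and the products are matched, leaving lipid abundance as the only difference. At low occupancy, complex concentration is approximately [drug][target]/Kd, so expect fluorescence to fall roughly in proportion to the lipid destroyed. Run the pair as planned, and read the decrease as loss of complex.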